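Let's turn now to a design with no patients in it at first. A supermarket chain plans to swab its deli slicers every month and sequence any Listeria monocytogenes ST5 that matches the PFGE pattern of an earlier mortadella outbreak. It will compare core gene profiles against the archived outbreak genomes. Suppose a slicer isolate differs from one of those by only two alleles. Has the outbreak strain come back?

Such near matches arise when bacteria share a recent ancestor, and that includes cousins outside the outbreak. In ST5, an unlinked isolate can be fewer alleles from an outbreak member than two members are from each other. So your threshold can welcome a cousin. So can your core genome UPGMA dendrogram, and a minimum spanning tree can make it look like one more spoke on the wheel.

What you want to know is which branch it occupies. Take the archived patient and source genomes, add unrelated PFGE matches and an ST5 outgroup, and run neighbor joining. Feed it assembly-based or summary allele calls, ignoring missing loci pairwise. With only assembly-free calls, it too can go wrong. Next, confirm the branch with a whole-genome MLST or SNP phylogeny. Then find out what went through that slicer, because even a cousin can come from the same upstream supplier.

The chain should report the outbreak strain's return only when both trees put the slicer isolate within the old clade and the delivery history supports a connection.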